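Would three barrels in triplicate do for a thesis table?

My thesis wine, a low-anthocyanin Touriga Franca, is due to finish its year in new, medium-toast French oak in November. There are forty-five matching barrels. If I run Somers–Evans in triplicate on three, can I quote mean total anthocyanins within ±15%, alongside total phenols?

**Best answer:** Three will cover only the phenols. In such wine, Somers–Evans anthocyanins have a between-barrel coefficient of variation (CV, standard deviation/mean) of 30–50%, roughly tenfold that of phenols. Triplicates cannot average that away.

For 95% confidence, you need n = (t × CV/15)² barrels, taking Student's t at n − 1 degrees of freedom. At 40%, that's about thirty.

The pH-differential assay can scatter much less in other barrel-aged reds, with no guarantee for yours. Run both assays on two draws apiece from six barrels. If draws agree and only Somers–Evans scatters, try pH-differential first. If both scatter between barrels, sample more barrels.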